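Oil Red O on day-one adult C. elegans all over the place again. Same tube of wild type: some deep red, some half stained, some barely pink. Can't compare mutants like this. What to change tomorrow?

My best bet is uneven permeabilization, usually from worms clumping or leftover buffer diluting the isopropanol. Tomorrow, keep them suspended at every step. Wash three times in PBS with 0.01% Triton X-100, leave 100 µL, add 600 µL of 60% isopropanol, mix immediately and rock for three minutes. Pellet gently, remove nearly all the liquid, and rotate in 600 µL of stain for two hours. A few hundred worms per tube is plenty.

The next suspect is precipitated dye. Tonight, dilute 0.5% stock in isopropanol three parts to two with water and rock it tightly capped. Filter at 0.2 µm just before use. After staining, wash for 30 minutes in PBS with Triton and image promptly at fixed settings.

The worms could also differ in age or feeding, so use tightly synchronized animals from uncrowded plates with food remaining.

Today's slides should help distinguish these. Abruptly half-stained worms, or dark staining beside cuticle breaks, indicate poor penetration. Crystals implicate the dye, while small, pale, eggless worms suggest staging.

Before using mutants, split wild type between this protocol and one with 30 to 60 minutes in 1% paraformaldehyde plus three freeze-thaw cycles beforehand, which is your fallback for opening the cuticle. Adopt whichever stains more evenly, then score at least 30 worms per genotype, with wild type in every run.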